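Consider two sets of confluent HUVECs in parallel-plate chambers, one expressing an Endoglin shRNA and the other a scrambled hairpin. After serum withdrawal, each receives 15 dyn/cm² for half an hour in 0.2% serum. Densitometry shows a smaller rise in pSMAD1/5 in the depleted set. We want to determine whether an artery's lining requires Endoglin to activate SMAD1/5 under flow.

Start from the source of the band. Shear enhances signaling by BMP9/10 through ALK1, and Endoglin helps capture those ligands. That help should matter most when ligand is scarce.

Serum is the ligand source, so:

BMP9 in medium = serum fraction × BMP9 in undiluted serum.

With roughly 0.5–15 ng/mL undiluted, 0.2% gives 1–30 pg/mL, 2% gives 10–300, and 20% gives 100–3,000. ALK1 responds half-maximally near 50 pg/mL. Only 20% clears that value throughout its range, as blood does, so it must be the main condition.

Arterial cells also experience flow continuously, and an onset response need not predict their adapted state. We therefore need two sampling times. The procedure follows.

1. Grow both sets to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. Check the serum lot by asking whether extra BMP9 still raises the signal.
2. Keep that medium throughout, without starvation, including for static slides.
3. Apply 1 and 30 dyn/cm². Precede long high-shear runs with an hour at 2.5, then 30 minutes each at 5, 10 and 20.
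4. Lyse separate slides at 30 minutes and 24 hours.
5. For comparison, deprive extra slides of serum and supplement for four hours, then shear for 30 minutes in 0.2% serum. Add BMP9 back to some, since serum changes many things.
6. Run additional long exposures in medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc, which should abolish any ligand-driven excess.
7. Confirm that 24-hour high-shear controls are aligned, with more KLF2 and less pSMAD1/5 than low-shear controls.
8. Compare knockdown with control within each condition, corroborating with ID3 and EDN1 transcripts.

Expect knockdown to blunt the starved response, leave the acute rich-medium response detectably unchanged in neither direction, and raise the adapted signal at both shears. A physiological requirement follows only if a deficit persists with abundant ligand. Support is modest and covers neither intact vessels nor prolonged low-serum flow.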